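A few pricks with a fine needle change how a camelina embryo responds to Agrobacterium. Inoculation can raise shoot production in wounded embryos while leaving intact ones unaffected. The reason is unknown, but a pilot using only intact embryos would miss the effect.

Salt can be similarly revealing in DNA repair assays. A faulty mismatch repair protein may work normally until a modest increase exposes it, perhaps by disrupting weak contacts, while its normal counterpart carries on. These cases share a logic: one factor's influence appears only against a second, tolerable stress.

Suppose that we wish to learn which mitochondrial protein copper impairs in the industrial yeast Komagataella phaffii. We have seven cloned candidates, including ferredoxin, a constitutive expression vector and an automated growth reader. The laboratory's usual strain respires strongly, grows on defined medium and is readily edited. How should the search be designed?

The convenient design would add each gene to an otherwise untroubled strain, the equivalent of the intact embryo or the mild buffer. If its mitochondria have ample capacity, even a true target might confer no benefit and be overlooked.

In Saccharomyces, the revealing second stress is genetic. Ferredoxin overexpression counters copper in BY4741, which has a defective respiratory regulator, Hap1. It does not do so in W303 or after HAP1 complementation. Nor will just any weakness serve, since antioxidant deficiencies can eliminate the benefit or make overexpression harmful. This evidence is narrow, and its relevance to Komagataella needs testing.

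Begin with ferredoxin and empty vector in two backgrounds, the usual strain and a derivative with mildly reduced respiratory function and intact antioxidant defences. Titrate copper separately to slow each without stopping growth, include copper-free cultures, and run three independent experiments. Screen in whichever host reveals protection. Where only the robust strain is practical, partially disable the candidates and test for sensitivity at a minimally inhibitory dose.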